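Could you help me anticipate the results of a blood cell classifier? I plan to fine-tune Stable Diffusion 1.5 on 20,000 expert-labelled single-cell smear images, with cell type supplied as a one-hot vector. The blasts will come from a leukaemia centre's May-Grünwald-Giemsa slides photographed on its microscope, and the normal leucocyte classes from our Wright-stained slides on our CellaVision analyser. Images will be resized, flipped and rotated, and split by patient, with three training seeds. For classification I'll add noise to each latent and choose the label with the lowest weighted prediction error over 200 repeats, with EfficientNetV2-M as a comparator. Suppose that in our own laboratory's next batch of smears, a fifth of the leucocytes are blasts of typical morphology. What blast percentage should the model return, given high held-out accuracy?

Let's start with what the readout responds to. We choose whichever label best helps the model predict the noise added to an image's latent. Anything that label predicts can contribute, including chromatin and nucleoli, but also stain colour, background, red cell appearance, sharpness and scale.

Now let's draw a grid of cell type against source. We have blasts with May-Grünwald-Giemsa on their microscope, and normal cells with Wright stain on our CellaVision. The other two boxes are empty. The blast label therefore means both blast morphology and the other laboratory's appearance, while every normal label includes ours. Resizing, flipping and rotating leave most of that difference intact.

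Could morphology still win? A generative classifier has to model the whole cell, so it probably will learn some. But the source differences extend across the image and separate the training classes perfectly, while the features distinguishing a blast from a large lymphocyte are comparatively subtle. For one of our blasts to be called correctly, those features must outweigh the mismatch in stain and optics. We have little reason to expect that.

What would we see if the model had learned nothing about blast morphology? We'd still get excellent held-out accuracy, because splitting by patient preserves the link between source and label. The seeds would agree, the 200 repeats would estimate the same bias more precisely, and EfficientNetV2-M could succeed through the same shortcut.

So we should expect well below 20%, plausibly close to zero, with our blasts mostly labelled as lymphocytes or monocytes. The exact figure needs a test, but the likely failure is a falsely reassuring differential. We need blasts stained and imaged on our own system in training, ideally with normal cells from the leukaemia centre too, followed by evaluation on separate, expert-counted local patients. Colour normalisation and augmentation may help, but they cannot replace those missing examples.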